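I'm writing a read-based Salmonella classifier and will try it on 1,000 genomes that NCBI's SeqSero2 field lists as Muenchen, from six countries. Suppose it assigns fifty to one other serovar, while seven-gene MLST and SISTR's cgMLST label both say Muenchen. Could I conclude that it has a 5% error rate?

You would be judging a fresh result by a saved one, backed by two measures of general relatedness. Saved results can fail to replicate, and overall resemblance can miss the one trait that defines a category. All three can therefore agree and still be wrong.

Serovars are defined by antigens. MLST doesn't examine them, and the cgMLST label names the nearest reference, which may have a different flagellin. You might be counting fifty correct calls as errors, and then tuning them away.

NCBI's SeqSero2 call isn't equivalent to running SeqSero2 yourself. An unexplained, largely one-way disagreement of about your size can occur, though the evidence covers just one serovar. Rerun it on all 1,000 and read SISTR's antigen calls separately. Build a tree of the disputed antigen gene with references for both serovars, then cluster the actual cgMLST profiles and the gene content. If local calls, tree and clusters side with your classifier, relabel the fifty. If only clustering does, mark them unresolved and seek antisera results for representatives.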